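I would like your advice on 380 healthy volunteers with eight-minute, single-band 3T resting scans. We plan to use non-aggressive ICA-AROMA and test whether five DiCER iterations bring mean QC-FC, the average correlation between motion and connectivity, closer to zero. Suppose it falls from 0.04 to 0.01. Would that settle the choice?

Most people would compare one run of each pipeline, but that would not settle it. In scans like yours, ICA-AROMA's components change between runs, and mean QC-FC changes with them. Five DiCER iterations can roughly double its range and reverse its sign.

Lock your preprocessing and exclusions, then run ICA-AROMA about ten times with fresh random starts. Take every output separately through both complete pipelines, recalculating QC-FC each time. Report each pipeline's mean and range, and credit DiCER only with an improvement that stands out against those ranges.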